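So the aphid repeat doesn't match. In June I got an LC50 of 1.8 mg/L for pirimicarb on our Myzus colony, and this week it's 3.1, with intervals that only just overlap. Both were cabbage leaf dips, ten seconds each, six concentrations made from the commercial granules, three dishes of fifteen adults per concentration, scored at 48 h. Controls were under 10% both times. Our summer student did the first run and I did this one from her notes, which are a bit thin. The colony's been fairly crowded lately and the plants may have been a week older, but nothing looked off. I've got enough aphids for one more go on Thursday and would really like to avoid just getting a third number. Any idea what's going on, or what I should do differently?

Probably nothing is wrong, as a 1.7-fold shift is ordinary between leaf-dip runs. Aphid condition and leaf wetting are the likeliest contributors. For Thursday:

1. Ask the student whether she added wetter and calculated mg/L as active ingredient or product. With 50% granules, that mix-up alone gives a twofold difference.
2. Move aphids onto uncrowded plants now, and use similarly sized young wingless adults.
3. Test younger and older leaves side by side from one fresh dilution series, with two dishes of eleven aphids each per concentration, plus controls. Keep wetter, temperature and scoring of moribund aphids identical.

A clear gap implicates the leaves. If both fall around 2 to 3, report the geometric mean and range across runs. If both climb well beyond that, check for resistance against a susceptible clone.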